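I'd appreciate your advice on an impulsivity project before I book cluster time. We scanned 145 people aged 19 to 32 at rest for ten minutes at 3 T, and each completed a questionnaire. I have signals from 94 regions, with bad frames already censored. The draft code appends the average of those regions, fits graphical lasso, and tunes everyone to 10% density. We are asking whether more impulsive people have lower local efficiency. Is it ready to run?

Censoring, matching density and letting partial correlation handle the average is a natural recipe, but it leaves motion in the results. Graphical lasso is most exposed between about 5% and 25% density, and appending the average does not lessen that. Restlessness could therefore pass for impulsivity.

After removing drift, white matter, cerebrospinal fluid and 24 motion terms, call your average g. For each region x, calculate b = cov(x,g)/var(g) and e = x − mean(x) − b·(g − mean(g)). Fit the network to those 94 e series alone. Removing g at this stage is what should reduce the motion dependence.

Book enough time to run with and without that subtraction, since it can also distort true differences, at matched densities spanning 2–50%. The evidence is limited, so verify the gain by correlating efficiency with mean framewise displacement at every density and comparing versions with a paired bootstrap over people.

Your final model is efficiency ~ impulsivity + mean displacement + mean connectivity, the last being each person's average interregional correlation. If impulsive people move more, adjustment may cost you some real signal.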